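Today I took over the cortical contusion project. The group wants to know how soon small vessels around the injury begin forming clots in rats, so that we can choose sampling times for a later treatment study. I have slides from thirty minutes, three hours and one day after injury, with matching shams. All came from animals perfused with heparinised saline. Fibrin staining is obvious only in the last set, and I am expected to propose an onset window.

What would I see on these slides if clotting began early, but the clots had not yet anchored? I would probably see very little, because the perfusate would have carried them off. The shams cannot settle that. All I can date so far is deposition strong enough to survive a flush.

My main measurement therefore has to come from unflushed, unheparinised vessels. I will pilot two-photon imaging beside the contusion, with fluorescent fibrinogen given beforehand and Evans blue marking plasma, adjusting the labelling for rats. Skull thinning needs breaks and irrigation so that I do not add heat injury.

Starting as soon after injury as practical, I will survey four to six sites and collect 15–45-minute movies in injured and sham animals. Bright travelling aggregates, fixed plugs and dark stretches lacking flow each get their own count, summarised per rat.

I do not yet know that trauma produces a mobile early phase. Perfusing and staining the imaged brains will show whether histology overlooks one. I will propose separate windows for first coagula and stable deposits, limiting the live findings to superficial cortex.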